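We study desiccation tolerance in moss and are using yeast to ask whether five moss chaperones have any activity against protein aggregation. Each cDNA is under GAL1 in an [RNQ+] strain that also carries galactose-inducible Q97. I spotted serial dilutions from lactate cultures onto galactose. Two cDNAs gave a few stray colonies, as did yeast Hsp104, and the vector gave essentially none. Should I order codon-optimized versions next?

Change the preculture before ordering anything. Your chaperones switch on at the same moment as Q97, which aggregates within hours. Under those conditions even a working suppressor may leave only stray colonies, as your Hsp104 row suggests.

1. Start fresh transformants from a single [RNQ+] stock in selective lactate at 30°C.
2. Give half of each culture a night in selective medium with 2% galactose, leaving half in lactate.
3. Match densities and spot tenfold series on selective galactose and glucose.
4. Judge mainly the induced halves. Active clones should form even spots while the vector remains inhibited. Their glucose spots may differ because Q97 kills cells overnight.
5. Count the stray colonies from the lactate halves. A recurring excess over vector is evidence of activity.

The extra time probably lets Rnq1 seeds dwindle and protected cells multiply. Experience with this approach covers few genes and may not extend to moss proteins, so first tune the induction length with Hsp104 and vector. Retransform any positives and verify that they still make Q97.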